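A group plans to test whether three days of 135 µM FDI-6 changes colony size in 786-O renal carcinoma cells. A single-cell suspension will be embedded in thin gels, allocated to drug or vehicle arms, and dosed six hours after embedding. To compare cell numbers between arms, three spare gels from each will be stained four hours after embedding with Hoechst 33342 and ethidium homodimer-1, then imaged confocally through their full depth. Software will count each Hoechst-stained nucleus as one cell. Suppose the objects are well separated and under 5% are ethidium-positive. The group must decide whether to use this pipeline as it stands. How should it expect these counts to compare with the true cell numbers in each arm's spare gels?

The spare gels are stained at four hours and dosing starts at six, so neither set will have met FDI-6 when it is counted. Any fluorescence from the compound, interference with dye uptake or effect on division therefore cannot touch these counts. At that point the two arms are the same suspension with different labels.

What the software registers is a separate patch of stained DNA, so the question is when one patch fails to equal one cell. Touching nuclei could merge, but the objects are well separated. Deep nuclei could be too dim, but the gels are thin, Hoechst diffuses readily and the stacks cover the full depth. A nucleus spanning several slices could be counted repeatedly, though ordinary three-dimensional segmentation handles that.

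Dead cells also contain DNA and take up Hoechst. Ethidium can dim their blue signal, so some might be counted and others missed. Either way they make up under 5% of the objects, which limits the error to a few percent whether the group means total or living cells.

Then there are cells with more than one DNA body. A carcinoma line such as 786-O can include binucleate cells and micronuclei, and a few cells will be finishing mitosis. These would nudge the count upward, but nothing described suggests they are common, and they would be shared between arms. Extra chromosomes within one nucleus only make it brighter or larger. Three days of FOXM1 inhibition might disturb division enough to change the number of nuclei per cell, but that concerns treated gels at the endpoint.

I would use the pipeline as it stands. I expect the counts to sit close to the true cell numbers in both sets of spare gels, probably within several percent, with no bias favouring either arm. Any gap between arms should mostly reflect pipetting variation across three gels. I am very confident about the absence of a drug effect, and fairly confident about the absolute accuracy.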